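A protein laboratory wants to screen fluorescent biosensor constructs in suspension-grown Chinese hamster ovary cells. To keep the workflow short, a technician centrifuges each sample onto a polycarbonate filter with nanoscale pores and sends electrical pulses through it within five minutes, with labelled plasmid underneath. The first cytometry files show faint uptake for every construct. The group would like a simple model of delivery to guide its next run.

First, test filters coated with about 12 nm of alumina, applied by atomic layer deposition at 90 °C, beside the present filters at the same five-minute delay.

The reason follows from what a cell needs to receive DNA. It must cover pores, and at least one must be sealed well enough to focus the field on its membrane. The mean number covered is N = porosity fraction × (cell diameter / pore diameter)². If a fraction s seals, and pores act independently at random positions, the chance of having a working pore is 1 − exp(−Ns).

Centrifugation brings the N pores within reach, but s probably depends on how quickly the cell adheres. When s is near zero, delivery fails despite ample pores and good pulses. Bare, polyvinylpyrrolidone-coated and even fibronectin-coated polycarbonate can behave this way, while alumina can improve uptake dramatically.

That expectation comes from INS-1 beta cells, and the sealing mechanism is inferred, so hamster cells need their own pilot. Hold the pulses constant, measure labelled plasmid immediately, and check expression and absolute cell counts at 48 hours before choosing a surface.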